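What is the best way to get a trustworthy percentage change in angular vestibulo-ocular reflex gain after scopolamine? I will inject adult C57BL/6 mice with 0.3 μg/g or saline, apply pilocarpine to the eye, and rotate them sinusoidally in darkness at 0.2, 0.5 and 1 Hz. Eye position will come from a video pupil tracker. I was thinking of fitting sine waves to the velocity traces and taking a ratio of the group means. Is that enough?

The calculation is fine. Divide eye velocity amplitude by table velocity amplitude at each frequency, then take 100 × (1 − scopolamine gain / saline gain) as the percentage reduction. But it needs good traces from both groups, and pilocarpine alone lets pupils dilate beyond tracking in the dark after scopolamine. That is anecdotal, but worth planning around. You cannot practically wait it out, as the dilation continues for an hour and a half or longer.

Add brimonidine 0.2%/timolol 0.5% eye drops to the pilocarpine, and treat the saline mice identically. Otherwise your ratio mixes the effect of the injection with any effect of the drops. With matched drops, expect scopolamine to roughly halve gain over your frequency range.

First, pilot a few scopolamine mice with your usual pilocarpine and the smallest amount of brimonidine/timolol that covers the eye. Log pupil diameter and lost frames over a complete dark session. Check alertness and body temperature as well, since topical drugs can be absorbed systemically. On a different day, run the same mice with scopolamine and just pilocarpine.

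Next, test a few saline mice with each drop regimen, because we don't know whether the drops shift gain. Do this on separate days, with half starting on each regimen. Simply retesting within a session costs about a tenth of the gain.

Is the combination guaranteed to work? It does allow tracking in adult mice at your dose, so you have good reason to expect success. Your particular schedule is not guaranteed, because the best volumes and timing are still unknown. You will know it works if the pupil stays small and few frames are lost to the end.

If pilocarpine alone manages that under scopolamine, use it in both groups. If the combination reduces control gain, alertness or temperature, revise the dose and pilot again. Otherwise, collect all your gains with the combination.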